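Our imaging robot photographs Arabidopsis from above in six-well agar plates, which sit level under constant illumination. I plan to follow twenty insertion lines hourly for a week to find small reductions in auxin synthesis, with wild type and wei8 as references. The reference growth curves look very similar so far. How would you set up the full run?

Hourly imaging will help little while level, constantly lit plates keep the deficiency hidden. Switch to square plates held vertically, give three days of darkness without imaging light, then four days of continuous light, and photograph from the side. Score root direction and inspect the tips by confocal microscopy. Expect wei8 to show impaired gravitropism and meristem breakdown while wild type stays normal. This response is documented mainly for one mutant in one laboratory, so verify that your references separate before trusting a negative result for any insertion line.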